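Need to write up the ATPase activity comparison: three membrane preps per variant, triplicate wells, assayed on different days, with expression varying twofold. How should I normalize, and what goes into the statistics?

Normalize each prep to its own amount of ATPase, and use the preps as your replicates, giving n = 3 per variant. Triplicate wells only measure technical precision, so average them first.

Subtract background, using a specific inhibitor or empty-vector membranes, and calculate the rate per mg of membrane protein. Then divide by that prep's relative expression, ideally from a blot in its linear range with a shared wild-type dilution series. Report expression and both rates, so readers can distinguish less enzyme from slower enzyme.

Analyze the logarithms of the expression-corrected rates, since errors tend to be proportional. If wild type ran alongside the variants each day, use ANOVA with variant and day as factors, followed by Dunnett's comparisons against wild type. With just one variant, this reduces to a paired t test. Avoid setting wild type to 100% and treating it as a group with no variance. If variants ran on separate days without a shared reference, day and variant are confounded, so rerun saved aliquots side by side.

Plot all three prep values and report fold changes with 95% confidence intervals, because a nonsignificant result with three preps doesn't establish equal activity. Your legend could read, "Points represent independent membrane preparations (n = 3), each assayed in triplicate and corrected for background and expression."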